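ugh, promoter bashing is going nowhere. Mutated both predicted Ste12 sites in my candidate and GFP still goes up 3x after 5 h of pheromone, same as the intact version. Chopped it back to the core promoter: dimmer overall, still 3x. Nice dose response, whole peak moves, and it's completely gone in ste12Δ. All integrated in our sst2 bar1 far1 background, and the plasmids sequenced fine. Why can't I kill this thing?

My best bet is that the 3x isn't coming from my promoter. In a sensitized strain like sst2 bar1, pheromone can raise GFP per cell a few fold even from a constitutive promoter. That general boost is dose dependent, moves the whole peak and needs Ste12, just like real induction, but is indifferent to promoter mutations. Deleting FAR1 prevents the arrest, but the cells still shmoo and brighten. The mechanism isn't settled, so I need to measure the boost in my own strain.

The possibilities, in order:

1. It's the general boost. In my existing files, I'll subtract autofluorescence, divide GFP by side scatter (a rough proxy for size and shape) on a linear scale, and recalculate the fold change. Pheromone also makes cells sticky, so I'll check forward scatter and pulse width for clumps, which need sonication and a singlet gate that keeps shmoos. Cell counts and budding will show whether division slows despite far1.

2. The response comes from something all the constructs share. Ste12 sites in the vector or neighboring DNA, or readthrough from an induced gene or Ty element, would survive every edit. The fix is an upstream terminator for readthrough, or a backbone-free integration elsewhere.

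3. The core itself responds, perhaps through weak Ste12 sites. This is less likely with the fold change so constant, but swapping in the CYC1 core would test it.

Next run, I'll compare the intact, double mutant and core constructs with promoterless GFP and two constitutive GFP controls (PGK1, TDH3 or ACT1 promoters) at the same locus in the same background, plus a FUS1 reporter as the positive control and a reporter-free strain for autofluorescence. I'll sample all of them with and without pheromone at 0, 30, 60, 120 and 300 minutes, look at the cells, and take RNA at 30 minutes, since direct Ste12 targets should be well up by then.

Scatter normalization should bring the constitutive controls' fold changes near one, or it hasn't captured the boost. As a cross-check, I'll divide my candidate's raw fold change by theirs. If that's near one and my candidate's GFP mRNA stays flat, it's a global effect. If the mRNA rises quickly, I'll move locus and swap the core. No more mutants until qPCR shows that the endogenous gene is actually induced.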